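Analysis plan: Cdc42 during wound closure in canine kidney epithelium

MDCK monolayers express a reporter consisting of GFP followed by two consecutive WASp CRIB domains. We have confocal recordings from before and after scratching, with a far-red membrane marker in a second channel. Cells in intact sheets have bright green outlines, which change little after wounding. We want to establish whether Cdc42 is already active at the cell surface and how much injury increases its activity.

Outlines like these form whenever a reporter accumulates at the membrane, whatever holds it there. Directly repeated WASp CRIB domains accumulate there in unstimulated HeLa cells, even under a weak promoter. That evidence is qualitative, concerns one construct and needs checking in MDCK cells. We will therefore read neither the outlines as basal activity nor their constancy as a lack of activation.

First, we will rebuild the reporter with GFP between the domains, and separately with one domain on dimericTomato. These arrangements partly relieve prelocalization while relocating better than a lone domain. We will image both, the original and a single-domain fusion in intact sheets alongside free fluorescent protein, excluding strongly outlined designs.

Remaining candidates, expressed at low levels, will be followed for five minutes after rapamycin-induced membrane recruitment of the ITSN1 catalytic region. We will rank them by background-corrected cytosolic depletion, 100 × (1 − after/before), requiring a rising membrane-to-cytosol ratio and a stable membrane marker. After checking specificity against Rac and Rho, we will repeat the scratches with the best reporter.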